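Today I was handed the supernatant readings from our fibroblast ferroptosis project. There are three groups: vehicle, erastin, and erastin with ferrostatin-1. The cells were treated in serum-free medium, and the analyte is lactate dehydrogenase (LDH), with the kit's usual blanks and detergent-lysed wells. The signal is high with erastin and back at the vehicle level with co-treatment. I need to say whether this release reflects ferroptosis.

My first move would be to compare co-treatment with erastin and vehicle and call it a rescue. Could that mislead me? It could with prostaglandins, whose basal production ferrostatin-1 can lower, so that rescue must be judged against inhibitor alone. Oxylipins supplied by the medium can also look elevated once dying cells stop consuming them. But LDH is an existing protein that leaks through broken membranes, and this medium supplies none. Neither problem applies. I will subtract the blanks, express release relative to full lysis, and report ferrostatin-sensitive leakage consistent with ferroptosis.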